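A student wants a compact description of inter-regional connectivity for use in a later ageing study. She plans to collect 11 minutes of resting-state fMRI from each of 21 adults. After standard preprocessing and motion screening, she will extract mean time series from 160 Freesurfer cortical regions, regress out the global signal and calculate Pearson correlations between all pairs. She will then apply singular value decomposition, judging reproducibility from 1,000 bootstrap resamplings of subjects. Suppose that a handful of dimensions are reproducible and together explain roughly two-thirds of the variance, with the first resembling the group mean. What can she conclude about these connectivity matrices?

Each person contributes 12,720 correlations, but with 21 people the decomposition can have at most 21 dimensions. If the matrices were unrelated and similar in magnitude, each dimension would carry roughly 5% of the variance, and five would carry about a quarter. A handful carrying two-thirds, and holding up when subjects are resampled, therefore indicates substantial shared structure. The first resembles the group mean because a pattern common to everyone dominates a decomposition when the mean has not been subtracted. The later dimensions describe ways in which people depart from it.

Could the processing have created this simplicity by erasing individual differences? Regional averaging discards detail within regions, and global signal regression removes a widespread fluctuation and centres the correlations near zero. However, regression removes only one time course from a set of 160, leaving ample room for people to differ in which pairs are coupled. Neither step forces 21 matrices into a handful of dimensions. The lost information would matter if she were claiming to count all the ways in which brains differ, but her aim is to summarise connectivity between these regions, and the two steps are part of how that quantity is defined. She can apply the same definition in the ageing study.

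She can conclude that these connectivity matrices are well approximated by a low-dimensional description: a common pattern plus a few reproducible patterns of variation, together accounting for about two-thirds of the total variance. The remaining third contains measurement noise and individual detail that this sample does not resolve into stable dimensions. Each person's scores on the retained dimensions provide the compact summary she wanted to take forward.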